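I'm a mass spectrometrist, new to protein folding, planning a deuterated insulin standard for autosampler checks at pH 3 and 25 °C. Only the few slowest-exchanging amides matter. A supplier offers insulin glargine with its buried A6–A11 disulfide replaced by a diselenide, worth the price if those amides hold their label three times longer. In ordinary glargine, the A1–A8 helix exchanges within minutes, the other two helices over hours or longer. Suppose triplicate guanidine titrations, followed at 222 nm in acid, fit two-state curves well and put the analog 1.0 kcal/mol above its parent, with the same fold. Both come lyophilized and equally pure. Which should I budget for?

At 25 °C, RT is about 0.59 kcal/mol, so an extra 1.0 kcal/mol would slow exchange roughly fivefold, and threefold requires 0.65. That looks sufficient, provided at least two thirds of the gain applies to the opening that exposes the slowest amides. Such amides often exchange through global unfolding, which favors the purchase. Equal purity, matching folds and titrations in acid remove several mundane objections.

But are the two titrations measuring the same transition? At pH 3, even unprotected amides take minutes or longer to exchange. The parent's A1–A8 helix is therefore barely protected, behaving as a loose segment beside a much firmer core. The diselenide sits right at that segment. It could plausibly improve local packing and make this helix a more substantial part of what guanidine has to melt.

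The signal at 222 nm pools all three helices. Tightening the weakest could shift or steepen the curve and raise the extrapolated stability, even with little change in how often the other two open in water. A good two-state fit does not exclude that, because overlapping transitions in a small protein readily merge into one smooth curve. Triplicates establish only its precision.

The label that matters is presumably in those other helices. Since the bridge is buried, some benefit could reach them, but if they can open while the region around it stays packed, the stabilization is present in both closed and open forms and largely cancels. With such uneven exchange, I would not count on most of the gain carrying over.

I expect, with moderate confidence, less than a threefold improvement in the slowest amides, so I would budget for ordinary glargine. Only a side-by-side deuterium loss measurement on a supplier sample, at pH 3 and 25 °C, would persuade me to pay more.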